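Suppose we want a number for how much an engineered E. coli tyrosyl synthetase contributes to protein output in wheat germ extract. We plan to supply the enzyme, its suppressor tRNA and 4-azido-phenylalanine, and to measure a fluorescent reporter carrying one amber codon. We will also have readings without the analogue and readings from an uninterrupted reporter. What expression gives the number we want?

Fluorescence counts finished reporter, however the stop codon was passed. In a plant lysate, analogue-dependent readthrough can occur without added synthetase, which is reason to measure it in wheat germ.

Write the blank-corrected complete signal as C = H + G, where H is the signal without enzyme and G is the gain on adding it. Withholding analogue can erase both terms, so it cannot isolate G. Withholding only the enzyme gives H directly. Dividing by the uninterrupted reporter's signal, R, gives G/R = (C − H)/R. Run these three reactions together, and credit the enzyme with that gain when it reproduces.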